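On a map of a fish retina, the peak of cone density can land in the wrong place. The procedure that labels the cells' RNA is harsh and probably removes patches of them, so damaged regions appear naturally sparse.

On a blue-native gel, ATP synthase can seem partly unassembled because the dye used to move it through the gel has detached its head. Both methods can subtract something from a specimen and present the result as biology.

**Exercise**

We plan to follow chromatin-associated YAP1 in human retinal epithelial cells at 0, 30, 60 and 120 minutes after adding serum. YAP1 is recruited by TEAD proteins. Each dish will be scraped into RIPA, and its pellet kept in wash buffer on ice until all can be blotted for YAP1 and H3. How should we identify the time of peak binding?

**Solution**

Any curve we fit relies on a reversible association persisting after the cell is opened. Such associations can decay during processing while sturdier ones endure. RIPA may detach YAP1 as the dye detaches the enzyme's head, with H3 unaffected. Because the dishes soak for different times, uneven loss could also move the peak, as on the retinal map.

The severity of washout differs between laboratories, and the reason is unknown. Conventional fractionation with an immunofluorescence check is suitable for timing nuclear entry, but this experiment needs binding preserved before lysis. At each time, rinse and crosslink with 1 mM DSP for 30 minutes, then quench with Tris. Extract with 6 M guanidine, rinse, and cleave with DTT. Check actin removal, controls without DSP and matched images. Since crosslinking itself takes half an hour, report the peak as a broad window.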